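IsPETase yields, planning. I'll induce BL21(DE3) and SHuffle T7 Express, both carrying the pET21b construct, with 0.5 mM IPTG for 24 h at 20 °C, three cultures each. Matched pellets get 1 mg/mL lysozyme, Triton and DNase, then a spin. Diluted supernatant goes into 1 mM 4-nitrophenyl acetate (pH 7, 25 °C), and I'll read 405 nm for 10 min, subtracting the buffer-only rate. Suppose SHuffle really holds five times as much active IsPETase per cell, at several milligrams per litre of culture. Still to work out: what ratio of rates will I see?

I should see close to fivefold in favour of SHuffle, probably about four to five.

The substrate is in large excess over enzyme, so initial rates will scale with active IsPETase. The buffer blank removes spontaneous hydrolysis but leaves host esterase activity, which pulls the ratio towards one. However, E. coli lysate is only weakly active on this ester, and milligrams per litre of IsPETase should dominate it. Lysozyme contributes very little after dilution. As a rough illustration, a shared background equal to a fifth of the BL21 IsPETase signal would give 5.2/1.2, or about 4.3. I'll compare linear initial slopes, corrected for dilution.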